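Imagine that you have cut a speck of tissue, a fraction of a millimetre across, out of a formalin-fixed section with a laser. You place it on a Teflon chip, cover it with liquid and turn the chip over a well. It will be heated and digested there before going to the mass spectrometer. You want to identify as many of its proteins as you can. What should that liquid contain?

Most of you will suggest a mild detergent such as DDM, because tiny samples get lost on container walls. But where are the walls? This droplet is mostly surrounded by air, and the rest touches Teflon. The benefit has probably gone, while the costs remain. One cost is lower surface tension, although that is unlikely to be the whole story.

So if you sketch identifications against DDM concentration, resist drawing a hump. Draw a line that starts highest at zero and slopes down. Your starting liquid is simply 13 microlitres of 25 millimolar triethylammonium bicarbonate. Heat for forty minutes at 90 °C, cool, add trypsin and Lys-C, and digest in the suspended drop for an hour at 37 °C.

Treat that sketch as something to test, since laboratories have had differing outcomes. Run a dose series that includes zero, with at least five matched regions at each level, and search each level separately. And when you return to tubes, ordinary plates or nanolitre single-cell work, this argument gives you no reason to abandon detergent.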